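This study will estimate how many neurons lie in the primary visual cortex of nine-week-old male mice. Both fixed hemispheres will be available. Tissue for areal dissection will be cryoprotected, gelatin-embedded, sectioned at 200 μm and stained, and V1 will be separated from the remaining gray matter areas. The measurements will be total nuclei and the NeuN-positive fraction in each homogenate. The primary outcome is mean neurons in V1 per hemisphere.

V1 will be dissected from sections, a preparation in which summed regional cell counts lie approximately a quarter to a third below those of intact cortex. Multiplying the V1 count by its NeuN fraction could therefore understate neuron number.

**Reference.** One cortex per animal will be homogenized unsectioned. All areas of the other will be counted, with outer limits and white matter treated identically on both sides.

**Tissue accounting.** In a few pairs, white matter and trimmings from the sectioned side that lie within the reference outline will be counted separately and included in the sum.

**Decision rule.** Absent a gap, counts will stay unchanged. A gap closed by this material will prompt correction for missed gray matter only. A consistent residual gap will be addressed first with F = reference total / summed total from corresponding sectioned tissue, which assumes equal hemispheres and uniform proportional loss.

**Reporting.** Where F applies, each animal's estimate will be V1 cells × F × NeuN fraction. We will average these estimates and publish the unadjusted counts and individual factors with them.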